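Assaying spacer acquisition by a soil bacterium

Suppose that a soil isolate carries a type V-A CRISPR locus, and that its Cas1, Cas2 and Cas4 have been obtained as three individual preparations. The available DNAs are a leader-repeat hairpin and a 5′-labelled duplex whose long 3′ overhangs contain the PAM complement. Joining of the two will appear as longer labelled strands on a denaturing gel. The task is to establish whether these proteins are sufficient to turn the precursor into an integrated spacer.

The usual approach, borrowed from type I systems, combines the proteins before adding DNA. Its flaw is the assumption that Cas1 activates Cas4. In type V-A, Cas1 can instead silence the nuclease, even when Cas4 is in fivefold excess. The overhangs then stay too long, and no integration is detectable. Cas4 should therefore meet the DNA before Cas1 does.

1. Make a buffer of 20 mM HEPES (pH 7.5), 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. The reductant is essential for Cas4.
2. Titrate Cas4 against 10 nM duplex and sample over time. This 3′ to 5′ exonuclease stalls at the PAM complement but can still destroy the substrate, so select conditions that leave a lasting, shortened species. Full-site integration favours 27–29 nucleotides overall with overhangs of 4–6, and fails with overhangs below 3.
3. Treat the duplex with Cas4 alone, typically 5 µM for 30 minutes at 18 °C. Nanomolar amounts are unlikely to work.
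4. Supply 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin, and continue for 30 minutes at 30 °C. Surplus Cas2 promotes full-site joining.
5. Quench with EDTA and proteinase K, and resolve half-site from full-site products by denaturing PAGE.

Include parallel reactions with everything mixed at once and with Cas4 omitted. A pre-trimmed duplex, which needs neither Cas4 nor staging, verifies the integrase. Cleavage assays with and without Cas1 separate inhibition from inactive enzyme, while a catalytic mutant reveals contaminating nucleases. Only junction sequencing can establish PAM removal and orientation.

Co-expressing and co-purifying the three proteins offers another route. Support for the order effect is limited to qualitative gels from one system, and manganese, 37 °C and plasmid targets are untested as remedies. Because some Cas4 proteins require Cas1, always try both orders with a new isolate.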